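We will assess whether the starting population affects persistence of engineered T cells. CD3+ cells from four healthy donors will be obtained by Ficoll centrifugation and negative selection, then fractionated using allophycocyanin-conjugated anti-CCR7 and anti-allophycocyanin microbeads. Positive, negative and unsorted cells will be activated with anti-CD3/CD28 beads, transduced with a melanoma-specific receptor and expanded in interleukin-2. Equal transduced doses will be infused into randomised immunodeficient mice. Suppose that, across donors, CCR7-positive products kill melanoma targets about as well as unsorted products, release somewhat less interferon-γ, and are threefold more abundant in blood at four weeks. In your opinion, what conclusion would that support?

Let's trace which cells reach the mouse. Negative selection gives us total T cells, and the CCR7 step keeps naive and central memory cells while leaving most effector memory and terminal effector cells behind. The antibody and microbeads are then shed or diluted during expansion.

Many regulatory T cells express CCR7, so they come along too. Could they explain the lower interferon-γ? They start at roughly 5% of T cells, and since the positive fraction usually contains half or more of the total, we can enrich them about twofold at most. Beads and interleukin-2 also expand conventional cells vigorously, so a takeover is unlikely. Substantial suppression in a short assay generally needs a much larger regulatory share, and killing is preserved. Removing the most differentiated cells, which are the strongest interferon-γ producers, explains the decrease more simply.

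Selection can also raise the CD4-to-CD8 ratio, which we should report. That may contribute to the effect, but it is part of changing the starting population. Equal transduced doses mean that better transduction cannot simply account for the threefold difference.

After infusion, cells can divide, die or leave the blood, so might we just be measuring redistribution? All of the difference would have to come from unsorted cells sitting in tissues. Some may, but CCR7 itself promotes entry into lymphoid tissue, and greater survival and proliferation are expected of less differentiated cells. Counting receptor-positive cells in spleen and marrow at the endpoint would confirm this. Recognition of mouse antigens may contribute to expansion in either group.

The result supports the conclusion that starting from CCR7-positive cells gives a product with better four-week persistence in this model and preserved killing in vitro, with lower interferon-γ fitting a less differentiated state. We needn't invoke regulatory cells or add a depletion step. Whether the advantage improves tumour control remains a separate experiment.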